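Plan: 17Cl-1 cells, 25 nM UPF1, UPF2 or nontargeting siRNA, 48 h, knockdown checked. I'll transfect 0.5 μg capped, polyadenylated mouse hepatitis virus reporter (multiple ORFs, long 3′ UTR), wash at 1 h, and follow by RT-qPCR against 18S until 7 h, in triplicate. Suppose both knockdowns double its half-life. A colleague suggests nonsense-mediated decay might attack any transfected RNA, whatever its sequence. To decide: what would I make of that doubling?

Nonsense-mediated decay selects RNAs by how their translation ends. When a ribosome stops far from the poly(A) tail, or upstream of an exon junction complex, UPF1 can be activated with help from UPF2 and recruit the decay machinery. A stop codon close to poly(A)-binding protein generally allows normal termination. Transfected RNA has no splicing-deposited junction complexes, so the relevant feature here is the distance from stop codon to tail.

Could the pathway attack any transfected RNA? That would require it to recognise the delivery route, and it has no known means of doing so. A capped, polyadenylated message with one ORF and a short 3′ UTR should largely escape. Transfected RNA is also lost through ordinary turnover and endosomal degradation, but those routes operate in the nontargeting cells too and should not depend on UPF2. My reporter, by contrast, terminates after its first ORF and leaves everything downstream untranslated, which is just the arrangement that invites NMD.

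I would therefore read the doubling as good evidence that this viral reporter is an NMD substrate. Agreement between the two knockdowns argues against an siRNA off-target effect or a separate function of UPF1, and 18S is a suitable reference because it is not an NMD target. Twice the half-life means half the decay rate, so NMD accounts for roughly half of the measured turnover in control cells, and perhaps more given incomplete knockdown.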